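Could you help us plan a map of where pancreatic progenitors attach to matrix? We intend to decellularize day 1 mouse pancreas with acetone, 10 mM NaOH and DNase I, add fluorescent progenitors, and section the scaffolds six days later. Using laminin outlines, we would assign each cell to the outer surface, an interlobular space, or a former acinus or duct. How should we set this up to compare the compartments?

Crosslink each pancreas before it touches acetone. Agitate it for 5 minutes at room temperature in 5 mM EDC, a carbodiimide, in 0.1 M MES, pH 4.7. Your map depends on this step. Without it, newborn mouse pancreas collapses during your sequence, despite the mild alkali. Laminin still stains, but the outlines you need for scoring are broken. EDC preserves them while allowing cell removal.

Next, give 2 hours of acetone with a change halfway, about 20 minutes of NaOH until transparent, and 2 hours with 500 U of DNase I at 37°C, rinsing with water before each. Wash for three days in PBS with antibiotics and 4 hours in medium, then seed.

Define your compartments on native sections, and allow for empty ones. Mouse embryonic stem cells mostly stay outside these scaffolds. Some enter interlobular spaces, but they do not repopulate acini or ducts, and your progenitors may behave similarly. Whether EDC alters stiffness is unsettled, so treat every scaffold identically and report the fraction of cells in each compartment of crosslinked matrix.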